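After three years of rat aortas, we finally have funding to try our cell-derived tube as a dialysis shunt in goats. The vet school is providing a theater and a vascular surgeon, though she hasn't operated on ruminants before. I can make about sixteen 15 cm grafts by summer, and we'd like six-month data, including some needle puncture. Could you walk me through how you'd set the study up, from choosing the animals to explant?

I'd use one carotid-to-jugular shunt per goat, allocating three grafts to bench tests, two to a pilot, nine to the main study and two as spares.

1. Test burst pressure, suture retention, kinking and puncture sealing first.
2. Choose calm, hornless adults of 50 to 70 kg, screened for Q fever and caseous lymphadenitis. Acclimatize for two weeks and scan their vessels.
3. Have your surgeon rehearse on a cadaver, and recruit a ruminant anesthetist to manage regurgitation and bloat.
4. Sew end-to-side with 6-0 polypropylene under heparin, about 150 IU/kg, leaving a superficial segment for needling. Check for kinks with the neck flexed, and agree analgesia and antiplatelets beforehand.
5. Follow the pilots for a month before committing the rest.
6. Check thrill daily, and scan weekly for a month, then fortnightly, especially the venous end and outflow jugular.
7. Needle six goats weekly from week six to eight onward with 16-gauge needles, mapping sites and leaving an unpunctured segment.
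8. Explant three unneedled goats at three months and the rest at six, pressure-fixing with both anastomoses intact after saving a fresh ring for mechanics.

Add separate ePTFE control goats if you need comparative claims. Grafting both sides, with either material, can narrow both jugulars within about four weeks, causing brain edema. This may not hold everywhere, so if you must pair grafts, first follow a few goats well beyond four weeks with weekly scans of both veins and agreed neurological endpoints.

Settle immunogenicity before ordering animals. Living human cells will be rejected, and even decellularized human matrix may react, so goat-derived tubes may be the fairer test.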